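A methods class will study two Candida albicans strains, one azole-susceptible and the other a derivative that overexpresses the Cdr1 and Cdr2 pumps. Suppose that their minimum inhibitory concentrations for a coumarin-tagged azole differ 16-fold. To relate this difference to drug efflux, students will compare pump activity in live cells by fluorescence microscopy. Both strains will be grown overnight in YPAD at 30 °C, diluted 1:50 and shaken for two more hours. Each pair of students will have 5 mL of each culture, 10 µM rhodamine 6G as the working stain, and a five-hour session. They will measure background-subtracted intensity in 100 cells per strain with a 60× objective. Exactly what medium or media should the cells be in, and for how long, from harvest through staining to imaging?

We want brightness to reflect pumping, but it is a balance between dye entry, retention and ATP-driven export. The tempting choice is to wash, stain and image in plain PBS. As cells run short of fuel, though, Cdr1 and Cdr2 slow down, and the strains could look alike despite their 16-fold difference in MIC.

Could we simply stay in YPAD? That would fuel the pumps, but it fluoresces, and the strains would load unequally, mixing uptake with export. Starvation is therefore useful during loading, provided we restore glucose afterwards.

Could glucose instead brighten the cells? Rhodamine 6G is cationic, so energized membranes can help retain it, but removing external dye should favor net loss. A long chase is the greater risk, because the susceptible strain also has pumps and both could end up dim. New pump synthesis or growth should matter little over a short chase.

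So let's harvest each 5 mL culture, wash twice in glucose-free PBS at pH 7.4, match the densities and shake in PBS for 60 minutes at 30 °C. We add rhodamine 6G to 10 µM for 30 minutes in the dark, wash twice in cold PBS and hold the cells briefly on ice. We then resuspend them in dye-free PBS with 2% glucose for 15 minutes at 30 °C, spin briefly, mount in fresh PBS with glucose and photograph within five minutes at fixed settings. Cells can be measured afterwards, leaving ample room in the session.

We should expect the overexpressing strain to be clearly dimmer, though not necessarily 16-fold. I am confident of the direction and less sure of the best chase time. As precautions, we should keep a glucose-free aliquot of each strain to show that the loss depends on fuel, and stagger the samples so that each gets the same chase.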